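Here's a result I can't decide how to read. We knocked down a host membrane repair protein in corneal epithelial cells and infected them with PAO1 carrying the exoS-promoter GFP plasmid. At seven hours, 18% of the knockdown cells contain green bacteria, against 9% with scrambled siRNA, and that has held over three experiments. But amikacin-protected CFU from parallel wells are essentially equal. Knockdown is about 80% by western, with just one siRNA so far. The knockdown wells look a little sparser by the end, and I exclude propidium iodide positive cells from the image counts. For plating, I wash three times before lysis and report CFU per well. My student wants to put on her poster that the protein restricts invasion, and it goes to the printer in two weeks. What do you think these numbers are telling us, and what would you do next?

These numbers show that more of the surviving knockdown cells contain bacteria expressing type III secretion, but they don't yet show more invasion. The exoS reporter mainly reveals cytosolic bacteria, whereas CFU also counts dark, vacuolar ones, and seven hours allows for entry, escape, replication and host death. My best guess is similar entry followed by more vacuolar escape or reporter activation, which would suit a membrane repair defect.

The close competitor is cell loss hiding a real increase. Sparser wells with equal CFU could mean more bacteria per cell. Poorly repaired cells may also admit amikacin or come off in your three washes, and excluding propidium iodide positive cells changes the imaging denominator. Start with your existing images and count total, dead and green cells per field. If green cells per field have doubled, a shrinking denominator isn't the explanation. Slight sparseness alone wouldn't give twofold, although it can increase invasion by exposing cell edges.

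Next, measure entry directly. Infect for an hour with constitutively fluorescent PAO1, fix, and antibody-stain without permeabilization to distinguish outside from inside. In parallel, plate after a further hour of amikacin, normalizing CFU to cell counts from identically washed wells. Match confluence at infection and include uninfected wells to see whether knockdown alone costs you cells. More intracellular bacteria per cell this early would support her claim.

In the same runs, repeat the seven-hour reporter infection with antibody staining before and after permeabilization. Equal entry with a larger green fraction later would favor escape or activation, and LAMP1 or galectin-3 staining could follow. Order a second siRNA today, because an off-target effect remains possible. Rescue can wait for the paper.

For the poster, I'd write "Knockdown of X increases the proportion of viable cells containing T3SS-expressing P. aeruginosa," show the CFU beside it and note the single siRNA. She can lay that out now and strengthen it if the entry results arrive in time.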